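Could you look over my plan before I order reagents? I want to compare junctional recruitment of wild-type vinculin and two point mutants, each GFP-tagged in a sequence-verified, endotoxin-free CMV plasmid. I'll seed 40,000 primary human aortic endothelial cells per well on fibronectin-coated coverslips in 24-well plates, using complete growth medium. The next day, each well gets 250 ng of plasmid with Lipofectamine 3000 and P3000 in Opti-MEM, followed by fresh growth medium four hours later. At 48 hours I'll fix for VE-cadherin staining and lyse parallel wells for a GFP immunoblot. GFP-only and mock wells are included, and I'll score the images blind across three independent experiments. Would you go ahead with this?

Your constructs and scoring look sound, but the delivery method worries me. Sequence verification and endotoxin-free DNA remove two common problems, blinding handles scorer bias, and GFP alone shows how much apparent junctional signal comes from overlapping cell edges. Endogenous vinculin will compete with your constructs, though that is acceptable when comparing recruitment.

Primary aortic endothelial cells, however, often lipofect poorly and react badly to cytoplasmic plasmid DNA, even when it is clean. The risk is a patchy monolayer with a few green cells, many of them stressed or strongly overexpressing. Changing the medium at four hours helps, but I would still expect trouble with a plasmid this large, although donor lots vary.

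That matters because junctional vinculin depends on tension and intact contacts. A cell retracting from its neighbors could lose the signal just as a recruitment-defective mutant would, while a large cytoplasmic pool could hide normal recruitment. Mock wells lack the DNA response, and the smaller GFP plasmid will probably express more easily, so both controls could look reassuring. The immunoblot can confirm full-length protein, but it cannot distinguish a few overloaded cells from many modest expressers. Three repeats could simply reproduce the same distortion.

I would put the three fusions and the GFP control into a lentiviral vector before ordering transfection reagents. The roughly 4 kb fusion fits, and the few weeks of cloning should buy you intact monolayers with enough cells to score. Transduce early-passage cells at a modest dose, let them recover for several days, then seed your coverslips and fix at the same confluence. Compare junction-to-cytoplasm GFP ratios only among cells within a shared, low expression range, using VE-cadherin to define the contacts. Keep the blot, blinding and three experiments as planned.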